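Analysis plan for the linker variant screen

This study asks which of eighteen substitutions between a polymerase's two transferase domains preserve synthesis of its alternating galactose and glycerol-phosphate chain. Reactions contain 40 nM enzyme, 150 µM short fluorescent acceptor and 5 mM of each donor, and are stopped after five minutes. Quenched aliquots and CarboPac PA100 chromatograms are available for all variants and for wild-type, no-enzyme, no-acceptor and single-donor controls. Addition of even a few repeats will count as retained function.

Activity will be scored by 25% PAGE. On anion exchange, galactose reduces retention and glycerol-phosphate increases it, so products with five or more repeats can nearly co-elute with acceptor.

After confirming that known short products separate from acceptor, we will load aliquots mixed equally with 2 M sucrose, including unreacted acceptor on every gel. Gels will be imaged for fluorescence, then stained with Alcian blue and silver. An acceptor-dependent ladder or smear distinct from acceptor and single-transfer controls will count as positive. HPLC will assess only single transfers and longer polymers.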